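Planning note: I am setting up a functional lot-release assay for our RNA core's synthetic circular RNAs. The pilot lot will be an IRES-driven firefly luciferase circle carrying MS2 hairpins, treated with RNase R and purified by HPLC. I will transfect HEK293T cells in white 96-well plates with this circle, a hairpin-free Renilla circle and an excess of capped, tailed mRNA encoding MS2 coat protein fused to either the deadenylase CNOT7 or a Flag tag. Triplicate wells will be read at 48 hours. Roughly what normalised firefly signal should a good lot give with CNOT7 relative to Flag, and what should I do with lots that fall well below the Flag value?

The simple expectation is that a true circle has no poly(A) tail or free 3′ end, so CNOT7 cannot attack it. A good lot would then give about 100% of the Flag value, and a drop would indicate linear contamination. For that to work, nuclease activity has to be the only relevant difference between my two fusions.

Coat protein binding to the hairpins occurs in both arms, so that should cancel. The Renilla circle should largely correct for delivery and for general effects of CNOT7 overexpression. It has no hairpins, though, so it cannot correct for anything recruited specifically to the firefly RNA.

CNOT7 binds CNOT1, so tethering it brings in the rest of the CCR4–NOT complex. That complex also represses translation independently of deadenylation, through partners such as DDX6. An intact circle could therefore be silenced without being cut. How strongly depends on the IRES and the initiation factors it needs, and I cannot predict that for this construct. A catalytically dead CNOT7 would still recruit the complex, whereas Flag does not.

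The contamination reading is weak from the other direction as well. RNase R and HPLC should have removed most linear material. Any remaining nicked circles or precursors are uncapped and, unless a tail was encoded, lack poly(A). They should be short-lived and contribute little light at 48 hours, so they could hardly explain a large drop. A badly nicked lot could even give a normal ratio, because its surviving circles supply the signal in both arms.

I therefore cannot assign a good lot a target of 100%, and it may well fall substantially below Flag. Rejecting such lots risks discarding good RNA, so I will not use this ratio for release. I will release on Renilla-normalised firefly output without tethering, relative to a retained reference lot, together with a denaturing gel that resolves intact circles from nicked RNA.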